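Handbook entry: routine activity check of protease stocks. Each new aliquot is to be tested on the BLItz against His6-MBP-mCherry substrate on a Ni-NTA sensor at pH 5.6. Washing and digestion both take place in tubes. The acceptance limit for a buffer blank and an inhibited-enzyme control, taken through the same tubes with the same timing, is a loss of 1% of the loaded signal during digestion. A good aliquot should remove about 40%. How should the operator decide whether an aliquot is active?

A sensor loses signal whether its substrate is cut or merely washes off. With these fusions near pH 5.5, signal falls in a first tube wash and levels off in a subsequent drop, so using the first wash as background overstates later drift. Here, however, the controls cover the actual digestion period in the actual vessel, and any accepted run has negligible drift beside the expected cleavage. The all-tube procedure is sound, whatever causes that early fall.

1. Load and wash each sensor on the same schedule, so that all reach digestion with the same history.
2. Run the buffer blank and inhibited control, because they show how much signal is lost without cleavage. Accept the run if both meet the 1% limit.
3. Record the aliquot's signal loss over the same interval, leaving out the transfer jump, which is not digestion.
4. Divide that loss by the loaded signal, so that small loading differences do not distort the comparison.

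Keep the assay in tubes, and pass aliquots that give roughly the expected fall.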